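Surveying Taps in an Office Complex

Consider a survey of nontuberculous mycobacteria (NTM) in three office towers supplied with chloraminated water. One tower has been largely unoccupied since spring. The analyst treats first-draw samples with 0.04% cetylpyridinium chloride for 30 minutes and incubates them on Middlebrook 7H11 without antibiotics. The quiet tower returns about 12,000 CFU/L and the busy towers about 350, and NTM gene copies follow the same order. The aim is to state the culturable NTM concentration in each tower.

These figures are presumptive. The pretreatment reduces other bacteria without eliminating them, so its selectivity depends on how many were present. Clean taps commonly yield at least three-quarters NTM, but heavily populated stagnant water can yield under one-tenth. Because stagnation may enrich both populations, matching qPCR results do not authenticate the colonies.

1. Pair each first draw with a fully flushed sample, measuring disinfectant residual and heterotrophic plate count. Thousands of CFU/mL suggest trouble, and below about 200 is reassuring. Neither value is a validated limit.
2. Plate suspect water at several volumes, seeking 1–300 colonies, and include an antibiotic medium of checked recovery.
3. Most importantly, identify at least 10% of colonies, chosen randomly. Use bead-beating extraction and MALDI-TOF with a mycobacterial library and control. Stain or sequence unknowns, and record failed subcultures separately.
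4. Multiply each presumptive count by the proportion of that sample's analyzed isolates that are NTM.
5. Report both concentrations with the isolate numbers, and reconsider the order of the towers.

Where a low corrected value accompanies high qPCR, describe the culture as compromised, since NTM may have been masked.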